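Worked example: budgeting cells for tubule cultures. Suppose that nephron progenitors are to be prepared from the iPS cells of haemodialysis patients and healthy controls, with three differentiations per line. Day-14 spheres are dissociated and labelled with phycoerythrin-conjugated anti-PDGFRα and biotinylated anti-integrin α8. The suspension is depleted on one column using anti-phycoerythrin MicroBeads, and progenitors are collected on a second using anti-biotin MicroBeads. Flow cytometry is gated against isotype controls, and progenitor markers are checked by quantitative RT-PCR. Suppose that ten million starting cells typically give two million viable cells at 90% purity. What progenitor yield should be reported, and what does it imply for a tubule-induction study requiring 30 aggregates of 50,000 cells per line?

Let's put the numbers up first. Two million viable cells at 90% purity is 1.8 million progenitors, and 30 aggregates of 50,000 cells require 1.5 million cells. We then ask whether anything in the measurement could use up that margin.

Our purity is judged against isotype controls, which may not match the real antibodies in background binding, so that error need not cancel exactly. The sorted cells also carry beads and have passed through columns. But even if we insist on 1.5 million actual progenitors, purity would have to be below 75% for us to fall short. Gate placement might plausibly cost a few percentage points, and RT-PCR gives a separate check on identity, though not on the percentage.

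We might also worry that the second column catches cells still carrying beads from the first. Those cells are, however, the ones the first column preferentially retains, and any escapees still carry phycoerythrin, so we count them as impurities. The two bead types recognize different labels, and depletion comes first, which is the right order. Finally, patient and control lines may differentiate with different efficiencies, but we count each preparation directly, so we need not assume they match.

We should report about 1.8 million viable integrin α8-positive, PDGFRα-negative progenitors per ten million starting cells, an 18% yield relative to total input. Percentage recovery would additionally require the starting progenitor fraction. One typical preparation makes 40 aggregates of 50,000 sorted cells, or 36 if each must contain 50,000 progenitors. The 30 aggregates therefore need about 7.5 million or 8.3 million starting cells, respectively, and ten million per line covers the study with modest room for handling losses. If we want 30 aggregates from each of the three differentiations, we budget ten million for each.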